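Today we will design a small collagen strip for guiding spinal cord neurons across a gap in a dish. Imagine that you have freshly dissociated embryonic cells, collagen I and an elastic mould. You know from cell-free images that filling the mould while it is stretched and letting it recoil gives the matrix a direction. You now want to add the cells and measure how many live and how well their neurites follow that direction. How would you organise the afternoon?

Most of you would let the gel set before touching the clamp, reasoning that a round cell can stand a squeeze. Yet recoil from a 50% stretch in solid collagen can kill most neurons over three days, while a stain at two hours looks fine. Let the same recoil happen as the first fibrils form, and you can have both survival and alignment. We think that short fibrils swivel in the liquid, whereas a connected mesh crumples and stresses its cells. So watch the clock more closely than the ruler.

Begin with a well roughly 0.35 mm deep in PDMS 1 mm thick. To anchor the collagen, apply 2 mg/ml dopamine in 10 mM Tris at pH 8.5 for two hours, rinse, and dry. Extend the mould by 30–40%, pulling crosswise to the direction in which you want growth. Alignment levels off at around 30%.

Next, add neutralized, ice-cold collagen at 2.5 mg/ml with 2–4 million cells/ml. Wait about five minutes at room temperature and open the clamp. Only now does the strip get its 30 minutes at 37 °C, followed by medium.

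Those five minutes vary with batch, pH, concentration and temperature, so practise beforehand with labelled collagen and adopt the shortest wait that aligns it well. Disordered fibrils suggest haste. Buckled fibrils and a wrinkled surface suggest delay, and a strip released after setting should be cast again.

Finally, ask two separate questions. Are the cells alive on day 3 or later? Use live/dead staining and a metabolic assay, with an unstretched strip for reference. Are they aligned? At several depths, take fibril and neurite angles θ from your target direction and average cos(2θ), which gives zero for no net alignment and one for perfect order.

Keep that reference strip, because our knowledge of delayed death is qualitative and comes from hippocampal neurons at one strain. Spinal neurons may differ.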